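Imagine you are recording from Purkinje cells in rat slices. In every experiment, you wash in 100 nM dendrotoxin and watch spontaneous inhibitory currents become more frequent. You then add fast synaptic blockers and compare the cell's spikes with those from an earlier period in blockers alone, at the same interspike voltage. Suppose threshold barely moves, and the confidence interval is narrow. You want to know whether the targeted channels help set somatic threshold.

Most people would take the paired differences and conclude that these channels matter little for threshold. Here, that is the right move.

When would it mislead you? Dendrotoxin can apparently lose strength during a few weeks of frozen storage, and inactive toxin looks just like an unimportant channel. That is why unverified stock beyond about four weeks calls for a known responder or a fresh vial. The evidence for that deadline is slim, and seeing the toxin work always counts for more.

Now recall those inhibitory currents. They increased in every experiment, which is an established response to dendrotoxin. Active toxin reached the very slice you were studying. You have no reason to reorder it or discard cells by aliquot date. And because interspike voltage was equal, depolarization was not masking a small effect.

So subtract control threshold from toxin threshold for each cell, and calculate the mean and confidence interval. Real effects can be just 1.5 to 4 mV. If your interval excludes a fall that large, report little contribution to somatic threshold.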